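An analyst who knows that copper powder destroys certain pesticides would naturally expect copper granules to do the same when used to strip sulfur from an extract. Yet coarse, well-rinsed granules largely spare those pesticides in solvent, probably because they expose less surface.

A microscopist may likewise set laser power from the brightness of purified StayGold monomers. In zebrafish embryos these fluorescent proteins fall short of that promise, for unknown reasons, and the images are too dark. One forecast is gloomy and the other hopeful, but each describes its source better than its destination.

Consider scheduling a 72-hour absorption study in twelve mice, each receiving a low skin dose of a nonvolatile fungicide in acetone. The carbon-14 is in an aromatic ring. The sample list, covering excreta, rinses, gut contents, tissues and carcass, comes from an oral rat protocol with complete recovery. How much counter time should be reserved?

The booking depends on a list drawn up for different circumstances. Like the powder and the purified protein, the rat supplies an expectation that may not travel, namely that label never leaves as gas. Should the mice exhale any, absorption will be underestimated, and no recounting can retrieve the loss.

Rat results cannot excuse mice from expired-air collection, even for a nonvolatile, ring-labelled substance. About a quarter of the label absorbed from a low dermal dose can emerge as CO₂, and oral mouse results give no upper limit. This is known from a single compound and remains unexplained.

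Give each mouse a sealed flow-through chamber feeding four iced traps, two of isopropanol and then two of 1 N sodium hydroxide. Collect at 4, 8, 12, 24, 48 and 72 hours, counting each separately. Four traps, six collections and twelve mice require counter time for 288 additional samples.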